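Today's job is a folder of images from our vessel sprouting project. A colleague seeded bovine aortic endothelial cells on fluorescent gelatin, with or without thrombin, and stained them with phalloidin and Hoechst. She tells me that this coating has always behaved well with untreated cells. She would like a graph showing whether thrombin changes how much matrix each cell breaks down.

Thrombin makes endothelial cells contract, so her untreated cultures cannot vouch for the coating. Treated cells might peel it back, and a threshold would credit those holes to enzymes. I need to start with blinded, unflattened images from both groups, looking for sharply bounded holes with bright folds, especially near stress fibers. I'll measure those separately, keep them out of the background and degradation masks, and only then threshold, dividing by nuclei in the area I kept. Appearance alone is thin evidence, but true tears should still form when GM6001 blocks metalloproteases.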